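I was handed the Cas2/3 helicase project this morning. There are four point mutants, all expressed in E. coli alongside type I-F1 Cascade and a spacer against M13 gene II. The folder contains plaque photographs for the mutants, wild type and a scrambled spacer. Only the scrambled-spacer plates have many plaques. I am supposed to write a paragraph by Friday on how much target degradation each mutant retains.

My first thought is that all four work, but what would a plate with no Cas2/3 look like? Possibly just the same, because this Cascade can hold M13 back by binding. The scrambled spacer cannot tell me, since it takes away recognition and destruction at once. Turning down Cas2/3 expression would be equally useless if the protection never needed it.

I will plate phage on strains with the crRNA alone, plus Cas2/3, plus Cascade, and plus both. If Cascade matches the full system, I cannot even claim residual activity from these photographs.

For the real question, I need the gene II protospacer and its PAM on a multicopy plasmid. I will transform that and the empty vector separately, plate with inducer and all antibiotics, and divide empty-vector colonies per microgram by target colonies per microgram. That needs three independent runs.

Cascade will cost me some transformants by itself, so its score is my floor. Provided wild type sits clearly above it, I can place each mutant against those two. Until then, Friday's paragraph says that plaques were reduced and degradation is untested.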